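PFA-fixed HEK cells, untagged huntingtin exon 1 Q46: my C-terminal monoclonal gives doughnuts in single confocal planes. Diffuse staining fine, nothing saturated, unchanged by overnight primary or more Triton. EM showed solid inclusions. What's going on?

Most likely the inclusions are solid and your antibody's epitope is available only at the rim. C-terminal antibodies tend to label diffuse protein and rims, while those against the pure proline repeats can fill the same inclusions, so a ring needn't mean that IgG can't get in. The C terminus could be buried, covered by recruited proteins or clipped off in the core, but the cause is unknown. Triton removes lipid rather than loosening aggregated protein, so it wouldn't help.

I'd work through it in this order:

1. Co-stain with a proline-repeat antibody from another host species, without retrieval, including untransfected controls. Compare line profiles through inclusion centers. If it fills your rings, rim and core differ in epitope availability. Try several clones, since they vary even with a shared epitope. If all give rings, poor penetration, masking and epitope loss remain possible. Avoid polyQ antibodies such as MW1 or 1C2 here, since they bind aggregated huntingtin poorly. N-terminal ones can also be weak on inclusions.
2. Try antigen retrieval separately. On spare coverslips, try pH 6 citrate at 95°C for 10 to 20 minutes or 70 to 90% formic acid for one to five minutes, washing thoroughly afterward. Use coated glass, because HEK cells lift easily. If the centers fill in, even partly, the epitope was present but inaccessible. Persistent rings don't exclude this, as cores can resist both treatments.
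3. Label the core without an antibody. Cotransfect a little GFP-tagged exon 1 Q46, about one part to ten of untagged, then stain as usual. A solid GFP center shows that protein is there, but not whether antibodies can enter. Thioflavin S is a quicker option on cells you've already fixed, although not every inclusion stains well.

If you only need counts or diameters, fill the holes during segmentation and measure the outer boundary. Count inclusions seen in either channel of the co-stain, since either antibody may miss some. Don't use antibody intensity as a measure of inclusion content, because it depends on which epitopes are available. For aggregate amount, use a filter trap assay, and if no clone labels the core, use immunogold on thin sections, where cutting exposes the interior.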